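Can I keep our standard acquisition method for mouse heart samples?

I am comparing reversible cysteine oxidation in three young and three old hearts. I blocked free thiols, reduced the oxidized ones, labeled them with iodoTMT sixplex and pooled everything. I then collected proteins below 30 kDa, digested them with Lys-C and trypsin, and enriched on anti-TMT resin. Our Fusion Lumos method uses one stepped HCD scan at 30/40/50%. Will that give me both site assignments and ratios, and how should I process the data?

**Best answer**

Yes, keep your method. The detail that settles it is the Lys-C and trypsin step.

That scan does cause trouble in top-down work, where iodoTMT-labeled proteins enter the instrument intact. Such large ions give up reporters reluctantly at sequencing energies, and perhaps only a quarter of the cysteine-containing identifications show all six channels. In that setting you would pair 25% CID for identification with 80% HCD for reporters. Although you selected small proteins, what reaches your collision cell is peptides. They give sequence ions and reporters in the same stepped scan, so a second scan would mostly cost you time and identifications.

Proceed in the normal way.

1. Acquire your stepped HCD spectra in the Orbitrap, with the first mass low enough to include the reporters at m/z 126 to 131. Keep your usual narrow isolation window.
2. Search with tryptic specificity. Make both iodoTMT and your blocking group variable modifications on cysteine, since a site can carry either.
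3. Filter to a 1% false discovery rate, and check localization in peptides with more than one cysteine.
4. Extract the reporters and apply the impurity corrections for your reagent lot. Remove spectra with weak signal or heavy co-isolation.
5. Sum the remaining spectra for each site and normalize to protein input. Avoid forcing the enriched channel totals to be equal, because overall oxidation may really differ with age.
6. Compare log intensities between young and old hearts, and correct for multiple testing. If you have protein abundance measurements, use them to distinguish a change in oxidation from a change in the amount of protein.

As routine quality control, look at missing channels and replicate agreement in the first run. Nothing you describe calls for a different fragmentation scheme.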